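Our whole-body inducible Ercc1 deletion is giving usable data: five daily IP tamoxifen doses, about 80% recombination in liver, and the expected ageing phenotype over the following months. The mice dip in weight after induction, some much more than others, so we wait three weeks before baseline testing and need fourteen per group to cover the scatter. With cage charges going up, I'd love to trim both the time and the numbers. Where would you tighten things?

I'd target the weight dip, which probably drives both the wait and some scatter. Dose by individual weight, give wet mash from a few days beforehand, and pilot three doses against five in about four mice each. If mutants dip more than treated controls, also try five doses subcutaneously. IP tamoxifen in oil can injure the gut when p53 is easily triggered, though that's uncertain for Ercc1. If recombination holds in liver and your other key tissues, and weights recover sooner, try baseline testing at two weeks.

Meanwhile, check whether the dip or recombination level predicts outcome in your existing data. Including sex and pre-induction weight in the analysis may cut variance for free. A 15% lower standard deviation takes fourteen per group to about ten or eleven, but confirm that before shrinking groups, and switch regimens only between studies.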